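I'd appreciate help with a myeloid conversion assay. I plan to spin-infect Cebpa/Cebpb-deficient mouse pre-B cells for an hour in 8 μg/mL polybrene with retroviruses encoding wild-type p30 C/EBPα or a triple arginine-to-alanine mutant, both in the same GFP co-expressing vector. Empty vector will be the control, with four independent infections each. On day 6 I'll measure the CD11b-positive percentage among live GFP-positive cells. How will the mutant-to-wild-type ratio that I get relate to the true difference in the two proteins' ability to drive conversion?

A retroviral vector integrates into the cell's genome and expresses its insert alongside GFP, so the GFP gate selects cells carrying an active construct. Because your cells lack Cebpa and Cebpb, the introduced protein cannot recruit those endogenous genes to finish the job. CD11b induction above the empty-vector level therefore reflects the p30 you supplied.

C/EBP-driven conversion is dose-sensitive, so it is natural to ask whether one construct might simply be expressed more strongly. For that to account for the result, expression per infected cell would have to differ consistently. Here the promoter, backbone and transcript are the same apart from three codons, and variation between integration sites averages out over thousands of cells. A difference in titre mainly changes how many cells become GFP-positive, which your gate removes. It changes copy number appreciably only when infection rates are high: roughly, 10% and 30% infection correspond to 1.05 and 1.2 copies per positive cell. The GFP intensities you will already be collecting would reveal a larger mismatch. The substitutions could alter protein turnover, but that would be a consequence of the mutation and part of its ability to convert cells, although a claim about activity per molecule would need protein measurements.

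Your ratio should therefore be a fair estimate of the two proteins' relative ability to produce CD11b-positive cells by day 6, with no reason to expect vector dose to favour either. Subtract the empty-vector percentage from each, calculate the mutant-to-wild-type ratio for each matched set of infections, and report the geometric mean and confidence interval alongside the raw percentages. For example, 41% for mutant, 21% for wild type and 1% for empty vector would mean twice as much conversion. A ratio consistently above one means the mutant converts better, and one consistently below means it is impaired.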